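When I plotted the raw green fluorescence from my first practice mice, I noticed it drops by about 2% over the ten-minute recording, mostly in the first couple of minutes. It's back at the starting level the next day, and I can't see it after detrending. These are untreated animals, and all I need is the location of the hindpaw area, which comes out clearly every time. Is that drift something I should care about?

No, that drift won't affect your hindpaw map. A 2% drop that happens mostly early and recovers overnight is normal, and is probably mild photobleaching or the LED dimming as it warms up.

Your responses last seconds while the drift takes minutes, so detrending or comparing each trial with its own prestimulus baseline takes care of it. Keep your current settings and carry on mapping.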